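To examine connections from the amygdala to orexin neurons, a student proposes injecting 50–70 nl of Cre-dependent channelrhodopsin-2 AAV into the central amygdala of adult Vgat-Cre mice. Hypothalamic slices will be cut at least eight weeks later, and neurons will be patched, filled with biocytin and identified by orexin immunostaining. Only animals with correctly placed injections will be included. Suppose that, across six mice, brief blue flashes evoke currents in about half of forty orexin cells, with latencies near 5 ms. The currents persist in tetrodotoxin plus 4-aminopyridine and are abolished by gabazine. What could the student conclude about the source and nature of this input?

Tetrodotoxin blocks action potentials and hence relays through other neurons, while 4-aminopyridine allows channelrhodopsin-bearing terminals to depolarise enough to release transmitter. Persistence in both drugs therefore indicates a direct connection, consistent with the 5 ms latency. Abolition by gabazine identifies GABA-A receptors.

Could Cre-independent expression mean that other cells supplied the input? Such leak is usually sparse and weak, whereas driving release from severed distant axons needs substantial channelrhodopsin. It is an implausible explanation for responses in half the cells sampled across six mice. The injections were also small and correctly placed, central amygdala neurons are overwhelmingly GABAergic, and stray expression in neighbouring glutamatergic cells would not produce monosynaptic currents abolished by gabazine. The attribution stands.

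The student can conclude that GABAergic neurons of the central amygdala make functional, monosynaptic connections onto orexin neurons, acting through GABA-A receptors and thus normally inhibitory in adults, with this input detectable in about half of the orexin cells sampled.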